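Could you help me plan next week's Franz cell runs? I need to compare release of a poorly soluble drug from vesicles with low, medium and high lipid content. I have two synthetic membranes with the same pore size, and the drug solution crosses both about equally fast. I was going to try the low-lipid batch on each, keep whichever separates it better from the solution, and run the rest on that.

You could end up calling your fastest formulation the slowest. A membrane that holds vesicles can manufacture the separation you are selecting for, and its effect may appear only at high lipid content.

Put all three batches and the solution on both membranes, giving the high-lipid batch priority. Obtain rates and lags from cumulative release against square-root time, then extract and assay the drug left in every membrane. See whether the between-membrane rate ratio changes with composition. Discard a membrane showing slower release together with longer lag and higher retention.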